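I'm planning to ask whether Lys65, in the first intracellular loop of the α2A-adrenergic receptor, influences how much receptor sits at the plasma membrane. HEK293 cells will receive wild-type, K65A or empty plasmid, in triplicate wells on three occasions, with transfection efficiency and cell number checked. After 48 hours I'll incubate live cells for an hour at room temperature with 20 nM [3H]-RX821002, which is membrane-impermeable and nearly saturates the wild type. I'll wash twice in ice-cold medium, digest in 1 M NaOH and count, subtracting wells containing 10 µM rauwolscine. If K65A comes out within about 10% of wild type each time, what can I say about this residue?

You can say that the Lys65 side chain is not required for normal steady-state surface expression of the α2A receptor in HEK293 cells. Replacing it with alanine has little or no effect on the amount at the plasma membrane.

An impermeable ligand on intact cells counts accessible surface receptors, rauwolscine defines nonspecific binding, and the empty plasmid shows any endogenous contribution. Your checks on transfection and cell number make the wells comparable, and agreement on three separate occasions argues against a substantial effect being missed.

One might wonder whether the mutation changes ligand affinity, since binding at a single concentration reflects both receptor number and occupancy. However, Lys65 lies on the cytoplasmic face, away from the binding pocket, and a nearly saturating concentration makes the signal insensitive to modest affinity shifts. Tighter binding could not conceal much receptor loss, because occupancy is already near its ceiling. Much weaker binding would have to be offset almost exactly by extra surface receptor to give your result, which is an unlikely coincidence.

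Report specific binding as a percentage of wild type, with the three experiments as your independent replicates and a confidence interval to show how small an effect remains possible. A fair statement would be that K65A is present at the cell surface at essentially wild-type levels 48 hours after transfection.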